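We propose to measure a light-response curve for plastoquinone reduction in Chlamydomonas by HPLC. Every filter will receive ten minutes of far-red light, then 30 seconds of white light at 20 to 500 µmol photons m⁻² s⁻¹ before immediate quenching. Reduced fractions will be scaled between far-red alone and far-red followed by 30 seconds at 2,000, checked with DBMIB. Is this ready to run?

Review: A brief reference can mislead when samples have extra time to draw on a slow reserve. In this alga, five minutes of moderate light can reduce about two-thirds of total plastoquinone, against half in the saturating reference, probably by exchange with stores.

That discrepancy needs a treatment that outlasts the reference. Yours start from the same state, last the same 30 seconds and use weaker light, so they have no additional time to recruit anything. The usual scaling is appropriate.

Go ahead as written. Report the reduced fractions and both references, and plot 100 × (F − F_ox)/(F_red − F_ox) against intensity, where F is each sample's reduced fraction.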